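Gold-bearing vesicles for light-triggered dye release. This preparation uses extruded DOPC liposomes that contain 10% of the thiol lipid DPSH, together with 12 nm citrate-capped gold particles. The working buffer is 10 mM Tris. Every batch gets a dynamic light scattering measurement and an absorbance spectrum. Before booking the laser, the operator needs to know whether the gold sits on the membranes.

1. Measure the liposomes' zeta potential in Tris. DPSH's phosphate makes them negative, so in low salt they repel citrate gold before sulfur can touch it. Plain mixing leaves the gold free.
2. If the reading is negative, remake them with DOPC, DOTAP and DPSH at 65:25:10 by mass. This step matters most, because cationic DOTAP brings the surface to nearly +40 mV and draws the gold in.
3. Add 100 µL of liposomes (3 mg/mL) to 220 µL of stirring colloid (about 1 mM gold atoms), and stir for two hours at room temperature. Adjust this starting ratio to the highest loading that avoids aggregation.
4. Compare with each component alone, because no single sign proves attachment. Look for a Z-average 15–45 nm larger, polydispersity near or below 0.2, no gold or aggregate peak, zeta potential near +15 mV, and a plasmon red shift of about 10 nm after subtracting the liposome spectrum.
5. Run a thiol-free batch before calling the link covalent, since DOTAP also holds gold by itself.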